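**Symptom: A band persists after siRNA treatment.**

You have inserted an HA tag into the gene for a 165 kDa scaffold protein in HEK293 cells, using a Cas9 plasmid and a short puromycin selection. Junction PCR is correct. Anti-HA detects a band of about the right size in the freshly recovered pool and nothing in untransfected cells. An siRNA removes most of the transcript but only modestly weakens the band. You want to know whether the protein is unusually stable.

Look for an HA tag on Cas9 in the plasmid map and, if there is one, repeat the blot with cells expressing that Cas9 and no other HA-tagged protein. A transfection without donor, selected and harvested in parallel, will serve provided full-length Cas9 is visible.

Cas9 expression can outlast selection, and the 3xHA form runs near 168 kDa, almost on top of your scaffold. Untransfected cells cannot expose this. If the two contribute equally, removing all the scaffold only halves the band.

Run untransfected cells, the donor-free control, and the pool with control or targeting siRNA on a long gel. Image the entire membrane and probe for Cas9 too. Quantify only a band that is missing from both negative controls and responds to the siRNA. If the bands merge, use a scaffold-specific antibody or a clone shown to lack Cas9 by PCR and blotting.

Smaller targets can also be affected, since a presumed Cas9 fragment can appear near 95 kDa. That evidence is limited and comes from Plasmodium, so let your control show which bands your cells produce.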